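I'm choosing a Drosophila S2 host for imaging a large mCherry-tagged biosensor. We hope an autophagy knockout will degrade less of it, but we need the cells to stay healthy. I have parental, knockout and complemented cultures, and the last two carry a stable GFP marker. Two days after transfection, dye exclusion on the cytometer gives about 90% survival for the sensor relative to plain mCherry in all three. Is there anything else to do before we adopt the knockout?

Find out how well each host survives plain mCherry. Cells with impaired protein disposal can be harmed by overexpression of an ordinarily innocuous protein, and your percentage cancels out any such harm.

Run sensor, mCherry and reagent-without-DNA wells side by side, using the actual GFP-marked cultures, since an unmarked ancestor may behave differently. At 48 hours, measure the live fraction among red cells. For the no-DNA wells, drop only the red gate, then check that using common gates everywhere tells the same story. Look at their raw survival too, in case the reagent hurts one host more.

Within each host, divide both constructs by the no-DNA value. The quantities are linked:

sensor/no-DNA = (sensor/mCherry) × (mCherry/no-DNA).

If mCherry/no-DNA were 0.6 in the knockout, your reassuring 90% would really be 54%. If it is close to one in every host, your present comparison stands. Otherwise, choose the host on sensor/no-DNA and list the mCherry values next to it.

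The evidence for this effect is narrow and comes from mammalian fibroblasts, so these wells are how you learn whether fly cells share it.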